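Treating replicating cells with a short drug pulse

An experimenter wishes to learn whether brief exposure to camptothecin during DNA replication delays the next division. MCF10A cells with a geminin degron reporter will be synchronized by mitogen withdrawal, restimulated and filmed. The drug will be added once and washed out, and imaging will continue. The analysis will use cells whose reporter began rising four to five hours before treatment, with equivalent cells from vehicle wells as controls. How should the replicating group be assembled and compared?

The usual approach counts cells as replicating from the moment the reporter starts to rise, and its weak point is the period immediately after that moment. Onset marks APC/C-Cdh1 inactivation. Although this roughly coincides with the start of synthesis in cycling cells, MCF10A cells in their first cycle after starvation show detectable median EdU only about an hour later. An experiment that selects cells just past onset, or compares entry times in released and cycling cultures, therefore needs the reporter checked against EdU.

Here the cells will be four to five hours past onset. The lag is long over by then, and the population is well into S phase and incorporating EdU. This holds whether synthesis began late or merely began slowly. The outcome is also timed from drug addition, so the exact start of replication never enters the calculation. The ordinary procedure is appropriate.

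1. Film drug and vehicle wells from restimulation, under the same imaging conditions.
2. Apply the drug or vehicle when plenty of cells have reached the planned window, and record the time. Wash all wells alike.
3. Continue imaging long enough to capture the following divisions.
4. Call reporter onset in every trace by a single rule, using the frames before treatment.
5. Subtract each onset time from the treatment time, and retain cells for which the result is four to five hours.
6. Measure the time from treatment to mitosis in each retained cell. Keep cells that have not divided by the last frame in the analysis as undivided at that time, since dropping them would hide the longest delays.
7. Compare the cumulative fraction divided in drug and vehicle wells across independent replicates.

State the selection window in the methods so that others can reproduce it. Then use the reporter as planned, with no offset or added calibration, and describe the selected population as treated during S phase.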